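Skimming the protocol, I would have guessed that collagenase erases collagen IV from mass spectra of basement membranes, the protein sheets beneath tissues. The enzyme makes fragments that ordinary searches miss. Yet collagen IV stays among the leading signals, probably because its resistant end domains give strongly detected peptides.

My other reading concerned the detergent Empigen, supposed to strip from RNA any protein not directly attached. The exon junction complex locks around RNA and withstands it, so even an indirectly bound subunit still retrieves the RNA. In both cases the detected part outlives a treatment expected to abolish it.

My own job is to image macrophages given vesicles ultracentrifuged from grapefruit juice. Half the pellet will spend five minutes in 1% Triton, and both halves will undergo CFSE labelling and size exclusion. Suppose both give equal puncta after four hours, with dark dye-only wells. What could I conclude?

I too would be assuming that a destructive step leaves nothing detectable. Triton corresponds to the enzyme or Empigen, and any large, amine-bearing particle to the resistant part, although I cannot borrow either mechanism. I might wrongly decide that vesicles contribute nothing.

I could conclude only that the control had failed to tie the signal to intact vesicles. Tumour vesicle pellets treated this way can stay about as bright in cells as untreated ones, even with low dye-only and medium-only controls, and juice might behave likewise. I would count particles, measure fluorescence and take electron micrographs of both eluates. Remaining bilayers would mean incomplete lysis, while fluorescent particles lacking them would suggest aggregates. Meanwhile I would report "cell-associated CFSE-labelled material".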